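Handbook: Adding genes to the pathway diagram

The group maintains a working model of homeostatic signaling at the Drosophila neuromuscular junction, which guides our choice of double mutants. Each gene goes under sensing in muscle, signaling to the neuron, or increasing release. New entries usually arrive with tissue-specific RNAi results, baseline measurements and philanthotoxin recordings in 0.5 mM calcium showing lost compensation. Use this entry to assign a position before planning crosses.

1. **Leave the gene unplaced initially.** Filing muscle hits under sensing can misdirect months of crosses. Even with normal baseline release, they may induce potentiation and merely fail to express it in low calcium.

2. **Obtain data at 1.5 mM calcium before anything else.** The entire defect may disappear. Record knockdown and control, treated and untreated, at unchanged magnesium. Two-electrode voltage clamp avoids nonlinear summation.

3. **Score compensation within genotype.** Quantal content (mean evoked divided by mean miniature amplitude) should double when miniatures halve. Inspect untreated release for newly visible deficits.

4. **Where compensation returns, test 0.7 and 1.0 mM.** Double mutants scored near an abrupt transition will be hard to interpret.

5. **Vary incubation and recording calcium independently.** Apply toxin at 0.3 mM, then record immediately at 1.5 mm. Full compensation argues against failed induction. Cross-check at both concentrations in the chronically induced GluRIIA background.

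6. **Annotate each gene individually, since recovery is established for only one pathway.** Mark recovery with intact induction as "supports expression in low calcium." Mark consistent failure, with working controls, as "required across tested range, position unresolved."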